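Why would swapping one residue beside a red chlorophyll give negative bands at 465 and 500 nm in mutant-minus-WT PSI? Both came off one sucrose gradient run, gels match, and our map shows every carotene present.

Most likely the WT preparation carries more loosely bound carotenoid. Those positions fit β-carotene, which can survive even two gradients in unequal amounts, and neither maps nor stained gels count loose pigment.

Record spectra, dilute both samples twofold with sucrose-free buffer and rerun them together on fresh 10 to 30% sucrose gradients with 0.05% dodecyl maltoside (240,000 g, 12 hours). Harsher detergent could strip integral pigments. Collect the same band, normalize to the 550 to 750 nm area and overlay the differences from before and after.

If the bands vanish while the red difference holds, they were loose pigment. If they only shrink, repeat. If the red difference changes, suspect damage or free chlorophyll.

If they persist and exceed the difference between WT batches:

1. The mutation may lower a neighbouring carotene's occupancy, which maps can miss. Compare carotene per chlorophyll a by HPLC across three independent preparations, repurified because extracts pool loose and integral pigment. Extra chlorophyll b and xanthophylls in WT would instead indicate antenna differences.
2. A nearby carotene may have shifted spectrally, though that should also give positive lobes and vanish in 80% acetone extracts normalized to chlorophyll.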